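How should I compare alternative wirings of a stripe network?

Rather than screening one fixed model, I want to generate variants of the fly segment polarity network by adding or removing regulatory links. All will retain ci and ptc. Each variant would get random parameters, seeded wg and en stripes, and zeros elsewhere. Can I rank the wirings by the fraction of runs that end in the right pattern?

That ranking could partly reflect which wirings tolerate an empty start. In the original von Dassow model, such a start misses most sets capable of four-cell patterning. Beginning with the ci and ptc subnetwork at steady state, and WG equilibrated, raises successes about sixfold. The factor isn't established for other wirings, and a variant in which slp represses en patterns well from a fixed start that seeds slp but not ci.

Still, ci and ptc are expressed before en, so I would begin there. For each wiring and each parameter draw, hold EN and HH at zero and solve that variant's steady-state equations for ci, CI, CN, ptc and PTC. Copy the solution into every cell outside the en stripe, leaving zeros within it. Set wg to 1 in one cell and en and EN to 1 just behind it, then equilibrate both WG pools. Species that are truly absent stay at zero.

Rerun a subset from your original start to check how sensitive each wiring is, and base the main ranking on the calculated starts.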